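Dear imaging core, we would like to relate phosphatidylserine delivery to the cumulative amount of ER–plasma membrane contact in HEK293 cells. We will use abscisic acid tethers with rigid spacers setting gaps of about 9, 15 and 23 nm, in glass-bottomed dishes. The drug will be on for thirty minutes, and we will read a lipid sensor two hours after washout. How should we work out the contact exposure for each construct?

Dear colleagues, your series varies the length of a bridge, and your calculation needs to know how much bridging there is over time. Those may be coupled wherever many bridges act together, probably because longer ones find partners across a wider footprint. Identical binding chemistry then gives no assurance of identical exposure.

If you used time in drug, or applied the 9 nm time course to all three, you would underestimate exposure for the wider gaps. Their delivery per unit of contact would look too high.

With these tethers, a longer rigid spacer brings earlier formation, bigger contacts, slower dissolution and more contact remaining at the plateau. An argument from local concentration would have you correct in the wrong direction, so we should measure a full curve for each construct.

Please match expression, drug dose and washing. We will segment the plasma membrane partner's channel by top-hat filtering and Otsu thresholding, excluding pre-existing intracellular puncta. We will use area fraction, because TIRF brightness also depends on the gap. Book the whole period from before drug addition to the lipid reading, since even the spacer-free tether takes about an hour to recover halfway. Your exposure is the area above baseline integrated over that period, including both hours after washout.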